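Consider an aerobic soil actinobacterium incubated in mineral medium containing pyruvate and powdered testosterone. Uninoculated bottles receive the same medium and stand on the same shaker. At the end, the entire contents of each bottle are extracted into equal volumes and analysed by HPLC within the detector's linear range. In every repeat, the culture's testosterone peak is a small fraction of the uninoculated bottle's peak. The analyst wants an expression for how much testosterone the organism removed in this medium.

The usual approach compares culture and sterile control under one delivery condition, and its flaw is that equal peaks are ambiguous. The organism might lack the enzymes, or it might need a particular carrier. Such a negative calls for separate tests with no carrier, methyl-β-cyclodextrin and tyloxapol. Here the culture's peak is reproducibly much smaller, so the testosterone was accessible and the ordinary comparison stands.

Let S be the amount added, r the fraction recovered after nonbiological losses, and k the peak area per unit amount. The control then gives an area A₀ = krS.

If the cells remove a fraction f, the culture gives A = krS(1 − f). Identical handling and whole-bottle extraction make it reasonable to use the same r, since steroid clinging to cells is included.

Dividing cancels k, r and S, leaving f = 1 − A/A₀.

Calculate f for each repeat, inspect the chromatograms for metabolites, and report removal with pyruvate and without carrier. Because pyruvate was available, this result does not establish growth on testosterone alone.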